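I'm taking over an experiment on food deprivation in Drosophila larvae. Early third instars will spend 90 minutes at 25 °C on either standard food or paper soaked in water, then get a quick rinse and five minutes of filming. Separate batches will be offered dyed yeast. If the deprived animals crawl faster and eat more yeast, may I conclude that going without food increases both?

One treatment and two responses make me ask whether the holding medium imposes a second need, since each response could then have its own cause. That is the trouble with depriving larvae on 20% sucrose. They drink about twice as much, probably because the solution dehydrates them, and 15 minutes on water normalizes their crawling without protein. Their appetite for yeast therefore can't explain their speed.

But that requires something to draw water out. My larvae will lie on wet paper with no added solute and can drink throughout. Larvae starved this way show no extra drinking, and thirst doesn't account for their faster crawling.

I'm also claiming an effect of food as a whole, which is what we remove. I'll run the two groups as planned and, given that result, report that food deprivation raises both speed and yeast intake.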